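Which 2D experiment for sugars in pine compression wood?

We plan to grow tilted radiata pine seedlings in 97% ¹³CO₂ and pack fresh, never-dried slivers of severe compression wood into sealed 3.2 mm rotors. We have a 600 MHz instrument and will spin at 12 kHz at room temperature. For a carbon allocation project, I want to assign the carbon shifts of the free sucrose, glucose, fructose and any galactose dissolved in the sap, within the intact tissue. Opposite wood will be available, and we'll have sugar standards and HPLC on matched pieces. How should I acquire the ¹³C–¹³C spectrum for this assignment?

Start with how your sugars move. Dissolved in sap, they tumble fast enough to average away their dipolar couplings, so cross-polarisation and DARR would mostly show you cell wall. You need transfer through the one-bond carbon J couplings, roughly 40–45 Hz, and at 97% enrichment almost every carbon has a labelled neighbour. INEPT would select mobile material nicely, but direct excitation also starts from the unprotonated C2 of fructose and sucrose.

Does the hardware get in the way? At 151 MHz for carbon, 12 kHz corresponds to about 80 ppm, enough for a rotor-synchronised double-quantum window covering the sugar sums at roughly 125–190 ppm. Spinning will warm the slivers and may push sap outwards, but it stays in the sealed rotor, and the small shift changes won't obscure identities.

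The more interesting complication is that severe compression wood contains abundant β-1,4-galactan, which opposite wood largely lacks. Hydrated segments may be mobile enough to survive a J-based experiment, so extra galactose-like signals in compression wood could be polymer. Connectivity settles this, though. Chain residues have C1 near 105 ppm and linked C4 near 78, whereas free galactose has anomeric carbons near 93 and 97, with C4 near 70. Sucrose's fructosyl C2 also lies near 104, but its link to a carbon near 62 distinguishes it. Your standards and HPLC already provide the cross-check.

I would acquire a direct-polarisation refocused J-INADEQUATE, using a recycle delay of about 2 seconds, rotor-synchronised delays of about 5 ms per half-echo, and low-power proton decoupling so you can acquire long enough to exploit the narrow lines. Those echoes will suppress most rigid wall signal. Assign free galactose only where you can trace it from its own anomeric peaks. I'm confident this will work for sucrose, glucose and fructose, while galactose may simply be too scarce to detect.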